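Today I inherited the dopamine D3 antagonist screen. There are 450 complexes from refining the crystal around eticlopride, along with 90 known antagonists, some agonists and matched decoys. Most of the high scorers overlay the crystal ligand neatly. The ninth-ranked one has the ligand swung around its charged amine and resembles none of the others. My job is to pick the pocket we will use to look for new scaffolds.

Number nine stays in. We screen with eticlopride removed, so a neat overlay cannot tell me which pocket will find other scaffolds. The swung pose could win, and the neat ones could fall below the crystal. I will group the top 25 or so by interaction fingerprint and benchmark every group's best scorer, singletons included, alongside the crystal. Early recovery of antagonists, especially those outside eticlopride's family, will decide. There is no good evidence that odd poses usually win, so I will hold back some antagonists to check whichever model leads.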